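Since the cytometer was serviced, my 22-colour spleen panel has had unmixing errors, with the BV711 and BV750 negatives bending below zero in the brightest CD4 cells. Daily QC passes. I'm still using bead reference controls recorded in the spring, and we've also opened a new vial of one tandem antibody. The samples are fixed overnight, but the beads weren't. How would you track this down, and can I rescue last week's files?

My best bet is that your references no longer match your samples. Servicing can shift signatures even when QC passes, and negatives bending with CD4 brightness point to the CD4 fluorochrome's reference. If the new vial is CD4, or another marker bright on those cells, a tandem lot difference becomes the leading suspect. Overnight fixation and differences between beads and cells can add to either.

Record a fresh reference set using the current vials, with the same buffers and overnight fixation as your samples. Use splenocytes for abundant markers and beads for rare ones, with positives at least as bright as the samples, and include fixed unstained spleen.

To find the cause, add CD4 and the suspect tandem on fresh and fixed cells and unfixed beads, plus the old vial if any remains. Unmix these with the spring references. Errors on old-vial beads implicate the service or reagent ageing, errors only with the new vial implicate the lot, and errors only after fixation implicate the fixative. If fixation is responsible, fix for 20 minutes, wash and store cold in buffer.

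Last week's files are probably recoverable if you kept the raw data. Unmix them again with matched post-service references and check the NxN plots. A small, documented spillover correction is a reasonable fallback, but off-scale signals can't be recovered.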